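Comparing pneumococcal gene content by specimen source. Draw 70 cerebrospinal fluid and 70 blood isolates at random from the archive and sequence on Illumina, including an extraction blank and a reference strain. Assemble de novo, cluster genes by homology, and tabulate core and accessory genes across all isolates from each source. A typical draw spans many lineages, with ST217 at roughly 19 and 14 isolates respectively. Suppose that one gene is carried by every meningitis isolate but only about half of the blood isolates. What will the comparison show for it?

My first question is whether ST217 could swamp the signal. It makes up about 27% of the cerebrospinal fluid isolates and 20% of the blood isolates, leaving 51 and 56 from other lineages. If all ST217 isolates carry the gene, the remaining comparison is 51 of 51 against roughly 21 of 56, which is still stark. Repeated sampling of a clone adds little independent evidence, but it cannot fill in absences in other genomes. A difference of five ST217 isolates is also far too small to explain a gap of about 35 carriers.

Could the gene be lost in assembly or annotation? One missed call would remove it from a strict meningitis core. At a rough miss rate of one per thousand genomes for an ordinary gene, that happens about 7% of the time across 70 isolates. Even then I would see 69 against about 35, and could check the exception in the reads.

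I therefore expect the gene to appear as core in the meningitis set, at 70 of 70, and accessory in the blood set, at about 35 of 70, give or take eight from sampling. The difference will be clear despite pooling. That shows an association with specimen source, while any causal role in meningitis would need further evidence.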